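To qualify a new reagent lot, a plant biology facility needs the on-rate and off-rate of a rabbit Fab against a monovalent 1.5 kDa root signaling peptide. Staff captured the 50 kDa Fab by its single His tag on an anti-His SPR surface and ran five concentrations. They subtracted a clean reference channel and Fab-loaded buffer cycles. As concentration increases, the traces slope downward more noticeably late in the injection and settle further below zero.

Fit the phases separately, ending association before the downturn and giving dissociation a free offset. The reason follows from writing the signal as R = B − L, where B represents bound peptide and L represents extra Fab apparently released by binding.

Buffer cycles lack peptide, so L survives subtraction. With a mass ratio near 33, losing 1% of the Fab removes a third of the maximum signal. Global 1:1 fitting assumes L is zero and could make a good lot look poor.

While L is small, dR/dt ≈ ka × C × (Rmax − R) − kd × R. Integration gives R = Req × (1 − exp(−kobs × t)), with kobs = ka × C + kd. Fit the retained segments, then obtain ka from the slope of kobs against molar concentration C.

If L changes little after injection ends, then from that moment R = A × exp(−kd × t) + offset, where the offset equals −L. This yields kd, and KD = kd/ka.

This approximation lacks independent validation. Check that the kobs intercept matches kd and that estimates survive shifted windows and removal of the top concentration. Otherwise, repeat using biotin capture.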